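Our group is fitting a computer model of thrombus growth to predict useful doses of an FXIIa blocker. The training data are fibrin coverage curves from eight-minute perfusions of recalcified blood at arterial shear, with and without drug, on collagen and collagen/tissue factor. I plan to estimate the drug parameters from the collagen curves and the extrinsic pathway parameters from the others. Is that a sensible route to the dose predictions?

That split could understate the drug's effect and distort your doses. Collagen alone barely clots that quickly, so it constrains drug parameters poorly. Surface-bound tissue factor can produce plenty of fibrin that still partly requires FXIIa.

Let FXIIa contribute on both surfaces, and fit the drug effect primarily to each donor's untreated minus treated coverage on collagen/tissue factor. Keep those differences absolute, since near-zero baselines make percentages unstable. Reports of this dependence are inconsistent, so test your own coating with corn trypsin inhibitor, an established FXIIa blocker, before trusting the predictions.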